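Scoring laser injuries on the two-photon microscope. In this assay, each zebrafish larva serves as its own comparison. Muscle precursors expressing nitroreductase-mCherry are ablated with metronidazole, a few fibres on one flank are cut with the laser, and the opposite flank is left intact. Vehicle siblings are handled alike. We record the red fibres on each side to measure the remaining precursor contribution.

1. Image the same fibres before cutting, hours afterwards and daily for three days at fixed settings, because one image cannot show where label came from.
2. Exclude and report fibres that redden within hours, only at ablated wounds, then fade. They probably took up mCherry from dying cells without fusion. Neither the intact flank nor vehicle siblings reproduce this. The explanation is inferred, so check this pattern with your laser injuries.
3. Count only lasting new label arising when vehicle wounds repair, usually from days one to two, because earlier redness does not demonstrate repair.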